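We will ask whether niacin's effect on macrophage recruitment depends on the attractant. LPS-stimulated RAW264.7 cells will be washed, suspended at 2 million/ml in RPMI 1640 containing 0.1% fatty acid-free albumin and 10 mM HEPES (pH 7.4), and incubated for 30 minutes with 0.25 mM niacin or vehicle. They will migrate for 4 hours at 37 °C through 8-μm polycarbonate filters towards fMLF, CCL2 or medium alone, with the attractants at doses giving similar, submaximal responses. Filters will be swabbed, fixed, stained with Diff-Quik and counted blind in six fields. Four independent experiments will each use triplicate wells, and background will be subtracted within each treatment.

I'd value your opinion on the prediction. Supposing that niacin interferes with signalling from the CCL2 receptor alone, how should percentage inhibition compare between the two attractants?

The comparison works because both attractants are tested on the same treated cells, which need the same adhesion and motility machinery to cross the filter. Interference confined to CCR2, the CCL2 receptor, would weaken the response to CCL2 while leaving signalling through formyl peptide receptors intact. Similar, submaximal responses make this a fair test, since neither attractant is at a saturating dose that could hide partial inhibition.

Fewer cells would also cross if niacin killed them or made them generally sluggish. For that to matter, it would have to harm a substantial share of the cells within about four and a half hours. Niacin is a vitamin that cultured cells generally tolerate well at 0.25 mM, and this amount of acid is small beside 10 mM HEPES. More decisively, dead or immobilised cells would fail to reach fMLF as well, and fewer would cross towards medium alone. General impairment would therefore lower both matched responses by roughly the same proportion, and would not explain a selective loss of migration to CCL2.

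For each attractant, subtract the medium-only count from the same treatment, then calculate percentage inhibition as 100 × (1 − net migration with niacin / net migration with vehicle). Average the triplicate wells and compare the two percentages within each of the four independent experiments. Test that difference directly, since significance for one attractant and not the other would not establish that they differ.

On your supposition, percentage inhibition should be clearly greater for CCL2, by an amount that depends on how strongly niacin interferes with its receptor's signalling, while inhibition of migration towards fMLF should be about zero.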